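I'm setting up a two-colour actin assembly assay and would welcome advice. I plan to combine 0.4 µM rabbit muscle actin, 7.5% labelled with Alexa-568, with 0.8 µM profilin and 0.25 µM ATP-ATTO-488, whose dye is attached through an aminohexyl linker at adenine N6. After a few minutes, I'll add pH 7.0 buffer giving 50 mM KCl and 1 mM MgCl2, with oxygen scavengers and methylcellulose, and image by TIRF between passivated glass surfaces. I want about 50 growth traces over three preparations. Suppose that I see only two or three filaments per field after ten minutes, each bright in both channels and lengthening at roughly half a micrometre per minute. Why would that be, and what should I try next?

I'll start with the growth rate, because it tells me whether the actin is healthy. At about 370 subunits per micrometre, half a micrometre per minute is roughly three subunits per second. With a barbed-end rate constant near 10 per micromolar per second and a critical concentration near 0.1 µM, I would expect about that from 0.4 µM actin.

Could the fluorescent ATP or the Alexa label be damaging the protein? With so little nucleotide added, I might worry about monomers losing it and unfolding, especially as profilin speeds its release. But the actin brings its own bound nucleotide, the N6 linker leaves the phosphates free, and filaments bright in both channels show that both labels are incorporated. Losing most of the actin would slow growth markedly, which isn't happening. The same rate argues against serious loss to the glass or harm from acidification by the scavengers over ten minutes.

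Next I consider what else profilin does. Its complexes with actin add to barbed ends but barely nucleate. At a twofold excess it binds most of the monomer, leaving roughly 0.1 to 0.2 µM free. Nucleation depends very steeply on that concentration, so hardly any new filaments will form. Passivated glass also won't capture the few that do, and methylcellulose holds very short filaments near the surface poorly.

I would therefore read this as normal elongation with very little spontaneous nucleation. I'd keep the mixture and add a small amount of freshly sheared actin seeds or spectrin-actin seeds with the salt, titrating to roughly 10 to 30 filaments per field and measuring only new growth. Lowering profilin or raising actin towards 0.8 to 1 µM would also help, but would change the growth conditions. Even without seeds, recording six to eight fields per preparation should give about 50 traces.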